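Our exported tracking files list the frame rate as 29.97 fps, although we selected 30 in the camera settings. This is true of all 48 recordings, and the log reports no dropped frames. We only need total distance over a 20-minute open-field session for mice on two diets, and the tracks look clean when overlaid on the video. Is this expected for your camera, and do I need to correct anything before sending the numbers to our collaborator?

Yes, this is normal, and you don't need to correct anything. I can't speak to your particular model, but many cameras record at 29.97 fps when set to 30, a convention inherited from NTSC television.

Total distance is the sum of movements between frames, so frame rate only affects where the 20-minute window ends. Even if the software assumed 30 fps, the difference would be 0.1%, or about 1.2 seconds per session, and identical for both diets.

With clean tracks and no dropped frames, go ahead and send the numbers, and give 29.97 fps as the frame rate in your methods.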